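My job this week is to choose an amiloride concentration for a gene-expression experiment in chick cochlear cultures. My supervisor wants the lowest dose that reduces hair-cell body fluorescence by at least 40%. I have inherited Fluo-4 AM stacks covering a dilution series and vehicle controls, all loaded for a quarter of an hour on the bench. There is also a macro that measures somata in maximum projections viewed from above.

The dose I pick depends on what that macro measures. A top-down maximum projection will favor the bright spots under the cuticular plate. They seem to be dye caught in organelles, and they persist when transduction closes, even after bench loading. Suppose they supply half the control signal. A 40% cytosolic loss would read as 0.5 + 0.5 × 0.6 = 0.8, only a 20% loss. I could choose far too much drug, or decide that no dose works.

So I need side views from the original stacks. After checking for saturation, I will profile several cells lengthwise at low and high doses, plus vehicle. My boxes will cover the lower half of the body, ending just within the base, with one lower starting line for all doses if spots extend further. Extruding cells and splayed bundles come out.

Then I will divide basal mean intensity by the matched vehicle mean and take the lowest dose reaching 0.6 or less. That target describes fluorescence, since nothing here calibrates calcium concentration.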